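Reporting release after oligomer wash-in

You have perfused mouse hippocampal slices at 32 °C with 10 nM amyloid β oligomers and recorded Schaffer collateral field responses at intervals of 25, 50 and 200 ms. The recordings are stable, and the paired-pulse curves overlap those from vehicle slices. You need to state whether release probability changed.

Likely issue: Overlapping curves cannot establish normal release, which may climb at low oligomer doses and drop at higher ones. Resting AMPA receptor desensitization could obscure an increase, although this is unreplicated and reports conflict on whether desensitization usually reduces the ratio.

Action: Compare groups using pHluorin or FM1-43 imaging, and prioritize this receptor-independent result. To corroborate it, record both groups with desensitization blocked by 100 µM cyclothiazide. Check the blocker's own effect against equally timed recordings without it. Meanwhile, report that altered release has not been excluded.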